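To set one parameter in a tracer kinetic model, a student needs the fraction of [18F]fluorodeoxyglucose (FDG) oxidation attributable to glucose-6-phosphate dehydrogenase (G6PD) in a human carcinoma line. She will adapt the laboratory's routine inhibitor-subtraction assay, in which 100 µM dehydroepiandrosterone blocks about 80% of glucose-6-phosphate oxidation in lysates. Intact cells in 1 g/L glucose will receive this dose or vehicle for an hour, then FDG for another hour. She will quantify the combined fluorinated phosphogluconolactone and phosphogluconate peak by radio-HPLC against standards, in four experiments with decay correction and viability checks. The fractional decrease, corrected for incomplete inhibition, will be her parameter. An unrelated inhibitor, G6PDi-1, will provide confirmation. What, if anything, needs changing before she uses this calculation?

The calculation requires the fractional fall in product to equal G6PD's share of oxidation multiplied by the fractional suppression of its flux. Standards, decay correction and viability checks address peak identity, isotope loss and toxicity, while combining the two products makes lactone hydrolysis irrelevant. What remains is whether 80% inhibition in lysates means 80% less flux in cells.

A lysate assay measures activity with substrates supplied. In intact cells, G6PD generally runs far below capacity, restrained by scarce NADP+ and abundant NADPH. Partial inhibition raises NADP+ and lowers NADPH, allowing the remaining enzyme to recover flux. Dehydroepiandrosterone's uncompetitive mechanism limits this compensation, but the steroid also partitions into membranes and can be metabolised, so its concentration at the enzyme is unknown. Moreover, the 80% describes total glucose-6-phosphate oxidation, rather than G6PD acting on the fluorinated substrate.

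The error could be large. If G6PD supplied all the oxidation but its flux fell by only 20%, the calculation would assign it 0.20/0.80, or 25%. A small decrease could therefore mean either ineffective inhibition or oxidation by another enzyme, such as hexose-6-phosphate dehydrogenase. Conversely, any reduction in FDG uptake by the steroid would inflate the estimate.

G6PDi-1 helps test specificity, but it faces the same spare capacity, and its suppression of flux here is also unmeasured. Agreement would not validate the correction.

She should therefore replace inhibitor subtraction with a comparison of verified G6PD-knockout and matched control cells. Two precautions are needed. Product formation should be measured over an early, linear interval and normalised to time-integrated FDG-6-phosphate, so that altered tracer supply is not mistaken for altered oxidation. G6PD should also be re-expressed to check that it restores the rate. The fractional loss in the knockout can then serve as her estimate, without the 80% correction.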